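This guidance is for building zebrafish gene traps in which Gal4 lacks a start codon, is made as a fusion to the trapped protein, and drives a UAS fluorescent reporter. Attenuated Gal4-FF looks like the safe activator because overexpressed Gal4-VP16 is toxic. In a Tol2 trap with a 14xUAS reporter, however, Gal4-FF gives dimmer injected embryos and far fewer lines. Expect about one line per seven preselected founders with Gal4-VP16, and at best a third of that yield with Gal4-FF, so a small screen can produce nothing. Meanwhile, even very bright Gal4-VP16 lines can be free of overt defects as larvae.

Gal4-FF probably activates the reporter too weakly in this vector for trap events to be seen. One possibility is that it is not potent enough as a fusion expressed at endogenous levels. Another is that unstable fusions or a construct fault leave too little functional protein.

Build this kind of trap with Gal4-VP16. One way to run the screen is to inject 25 pg of plasmid with 25 pg of Tol2 transposase mRNA at the one-cell stage, score fluorescence at three days, and raise the brightest 20–30% of survivors. Cross these founders to a UAS reporter line of another color. Gene traps activate both reporters, whereas enhancer traps acting directly on the vector's reporter activate only that one.

If you want a weaker activator, sequence its vector and inject it alongside the Gal4-VP16 version, each with and without transposase, before raising founders. Image at three days with identical settings, confirming that embryos without transposase are dark and comparing brightness among the rest. Some fluorescence does not guarantee a productive screen, so if the candidate is clearly dimmer, the first thing to try is switching to Gal4-VP16.

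The yield gap is established for one Tol2 backbone with a 14xUAS reporter. With another attenuated activator, UAS design or species, or with a 2A peptide separating Gal4 from the trapped protein, make the cheap embryo comparison before committing to a screen. Normal-looking larvae do not exclude subtle or adult toxicity, so compare carriers with noncarrier siblings when your experiment depends on such traits.

Gal4-FF does activate UAS transgenes in other zebrafish constructs. It remains a reasonable choice in a design where it already works, particularly when strong expression makes toxicity a concern. For a new fusion trap whose Gal4 lacks a start codon, use Gal4-VP16 by default.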